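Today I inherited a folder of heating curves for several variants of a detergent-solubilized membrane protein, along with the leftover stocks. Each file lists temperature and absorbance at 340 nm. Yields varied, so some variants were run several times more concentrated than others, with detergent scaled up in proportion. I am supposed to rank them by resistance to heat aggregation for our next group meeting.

These curves arise when heated proteins partly unfold, meet and form particles that scatter light. The midpoint therefore reflects encounters and elapsed time as well as the fold. Adding protein should bring clouding forward, while adding detergent may hold it back.

Would proportional scaling cancel those effects? I have no reason to think so. Detergent can win, even with plenty of spare micelles, so the concentrated variants might top my ranking undeservedly. Perhaps extra micelles keep sticky molecules apart, though that is untested.

Above all, I need two series from one variant. One will span fivefold in protein at constant detergent, and the other eightfold in both at constant ratio. If I ran only the first, I might see a falling midpoint and adjust the old data in exactly the wrong direction.

For each tube, I will write down both molarities and divide detergent by protein. I will check the unheated samples for oligomers and take circular dichroism spectra, since even folding can differ at a matched ratio. Then I will scan both series at several rates from 0.5 to 5°C/min, subtracting detergent-matched blanks.

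Each curve gets fitted to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], giving the baseline, rise, midpoint and width. Flat traces get no midpoint.

From plots of Tm against concentration and rate, I will choose a dilute, well-folded condition where transitions finish and trends are straight. A straight line can still slope, so every variant must be rerun at that same protein concentration, detergent concentration and rate.

Finally, I want independent preparations and parallel circular dichroism melts at 215 nm. I cannot swap one kind of midpoint for the other, or call either equilibrium stability if aggregation is irreversible. Support for the upward trend is limited to a β-barrel in LDAO. A helical protein or a denaturing detergent could behave differently, which my series should reveal.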